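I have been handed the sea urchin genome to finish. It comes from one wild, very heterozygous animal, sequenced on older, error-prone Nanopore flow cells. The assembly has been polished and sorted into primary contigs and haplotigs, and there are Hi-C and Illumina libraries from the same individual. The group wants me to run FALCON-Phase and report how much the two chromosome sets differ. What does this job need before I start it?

Whichever sequencer was used, FALCON-Phase keeps only each haplotig's aligned span. Structurally different ends can vanish silently, possibly tens of megabases, making my haplotypes look too similar. I'll compare minced and input lengths, allowing for unplaced haplotigs. If much is lost, I'll edit the placement script to report every placed haplotig from zero to its full length, still locating it by alignment. Merqury, run before and after, should show hardly any additional missing heterozygous k-mers. That verifies retention, though not correct positioning. Then I'll compare unzip-style haplotigs with the phased primaries, since pseudohaplotypes fill gaps with primary sequence.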